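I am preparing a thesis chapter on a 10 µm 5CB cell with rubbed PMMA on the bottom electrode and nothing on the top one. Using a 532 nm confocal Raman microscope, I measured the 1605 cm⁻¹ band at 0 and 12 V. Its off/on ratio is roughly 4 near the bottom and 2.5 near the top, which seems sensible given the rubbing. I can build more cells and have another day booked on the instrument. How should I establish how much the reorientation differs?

Spend that day recording the 625 cm⁻¹ band together with the ring stretch. The voltage changes 5CB's refractive index, displacing and deforming the focus by an amount that varies with depth. The resulting signal change survives an off/on division and could explain most of your gap, however sensible the rubbing explanation looks.

1. Validate the reference. Turn the laser polarisation on an untwisted, uniformly aligned cell. The 1605 cm⁻¹ intensity, S, should oscillate while the 625 cm⁻¹ intensity, N, stays level. If N follows orientation, the correction is invalid.

2. Look through a thin coverslip and use a small pinhole, such as 25 µm. Millimetre-thick glass can blur the focus over more than your whole cell.

3. To find the bottom interface, add about 1 mM [Fe(bipy)₃](BArF)₂ to a 0.5 µm PMMA layer. Its 1486 cm⁻¹ band peaks at the interface in a depth scan, and a change on switching reveals altered focus. Do not divide by this marker, because it occupies a different volume from the 5CB.

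4. With polarisation parallel to the rubbing, collect S and N at both depths and both voltages. Expose long enough to measure N well.

5. Make the essential calculation, R = (S_off/N_off)/(S_on/N_on), for each depth. Report N_off/N_on beside it, since that is the optical multiplier hidden in your present figures.

6. For independent errors, add the four fractional intensity uncertainties in quadrature to obtain the fractional uncertainty of R. Claim different reorientation only if the R values differ beyond their uncertainty.

7. Judge starting alignment from S/N at 0 V. At 12 V, check that spectra at 0° and 90° polarisation coincide, as they should if the molecules point along the viewing axis.

Should the gap close, describe it as optical, while noting that a pinned layer thinner than your depth resolution remains possible.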